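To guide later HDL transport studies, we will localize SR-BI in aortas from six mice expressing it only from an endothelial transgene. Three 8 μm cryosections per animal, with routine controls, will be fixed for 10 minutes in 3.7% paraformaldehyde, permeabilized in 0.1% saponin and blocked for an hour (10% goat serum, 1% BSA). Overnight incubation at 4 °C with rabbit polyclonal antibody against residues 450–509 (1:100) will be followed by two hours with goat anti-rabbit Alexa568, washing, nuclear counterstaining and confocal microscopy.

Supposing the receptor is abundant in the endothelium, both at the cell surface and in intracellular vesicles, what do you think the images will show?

The antibody covers the cytoplasmic C-terminal tail of SR-BI, which sectioning and saponin will make accessible at both the plasma membrane and vesicles. Brief fixation should preserve both pools.

Could background be mistaken for endothelial receptor? Aortic elastin autofluoresces, but it forms smooth, wavy bands that repeat through the media, is generally weaker in the red channel, and will also appear in the routine controls. Nonspecific antibody binding would have to be both strong and selective for the endothelium to mimic an abundant receptor. That is unlikely after serum and BSA blocking, and the underlying smooth muscle, which lacks SR-BI in these mice, shows the background level in every section.

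The images should therefore show a thin, bright Alexa568 lining around the lumen in all six animals, with little specific signal in the media or adventitia. Surface and vesicular staining will merge where the cells are flattest. Where they thicken around the nuclei, expect labelled cell margins together with distinct cytoplasmic puncta, sparing the nuclei themselves.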